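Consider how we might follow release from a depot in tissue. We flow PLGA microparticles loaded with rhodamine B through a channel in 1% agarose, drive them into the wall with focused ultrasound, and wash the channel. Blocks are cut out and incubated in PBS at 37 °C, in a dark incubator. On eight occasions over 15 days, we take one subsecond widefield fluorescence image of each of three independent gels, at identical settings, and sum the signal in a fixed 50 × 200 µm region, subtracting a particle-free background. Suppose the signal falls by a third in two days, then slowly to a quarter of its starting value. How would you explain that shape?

A falling signal could reflect dye leaving the region or dye being bleached. To distort this curve appreciably, bleaching would have to remove several percent per image, and explaining the whole decline would take about 18% at each of seven steps. Rhodamine B is fairly photostable, and eight subsecond widefield exposures total under eight seconds, with darkness between them. Bleaching is therefore likely to be minor beside a 75% loss.

Released dye might also linger and blur the kinetics. However, a molecule this small crosses a few hundred micrometres of 1% agarose in minutes, while micron-sized particles remain trapped. Over days, the signal should mainly follow dye still held in the particles.

The shape is best explained as ordinary two-phase release from PLGA. The first third is a burst of dye at or near particle surfaces and in water-accessible pores. The slower decline reflects dye diffusing from deeper in the polymer, increasingly helped by water uptake and hydrolysis. That phase removes about 42% of the starting signal over 13 days, averaging roughly three percentage points daily, and leaves about a quarter of the signal in the depot at day 15.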